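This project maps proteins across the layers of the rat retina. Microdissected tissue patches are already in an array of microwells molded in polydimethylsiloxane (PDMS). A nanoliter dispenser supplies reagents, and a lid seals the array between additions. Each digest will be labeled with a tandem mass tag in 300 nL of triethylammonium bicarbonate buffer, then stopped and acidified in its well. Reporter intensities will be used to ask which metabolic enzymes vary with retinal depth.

The well material determines our choice of quencher. Although this array has no valves, quenching and acidification still take place against PDMS, where the conventional sequence of hydroxylamine and formic acid can cause bubbling and darkening. Liquid pushed from a well could make that position appear poor in protein.

We will therefore program the dispenser to deliver 100 nL of 200 mM Tris, pH 8, whose amine reacts with the remaining label. The sealed array will shake for sixty minutes before receiving 400 nL of 10% formic acid per well. Each well must thus hold 800 nL. Pooling and C18 cleanup will follow. Neither the bicarbonate buffer nor the final 5% acid needs changing once Tris is used.

The problem is known from only one device design, and its chemistry is unproven. We will qualify our array by running reagents without tissue and comparing images before and after acid. Should any wells bubble or darken, we will leave out the quencher and the buffer in turn to locate the cause.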